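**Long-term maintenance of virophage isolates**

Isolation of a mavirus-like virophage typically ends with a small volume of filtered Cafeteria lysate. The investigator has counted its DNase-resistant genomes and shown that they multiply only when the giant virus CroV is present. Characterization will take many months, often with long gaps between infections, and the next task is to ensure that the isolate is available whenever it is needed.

Let the virophage integrate into a host genome before freezing anything. Carrier cells can be cryopreserved, whereas free particles reportedly become noninfectious when frozen. Choose a host lacking inducible virophages, since the original host may release a different mixture at each induction.

Inoculate at several doses with fresh material passed twice through 0.22 µm filters. Add no CroV, which would kill the cells. After a week of subculturing, measure virophage polymerase B in washed cells by qPCR. At 0.1–0.3 copies per host genome, roughly a tenth to a quarter of cells should be carriers, mostly of one copy. Clone at 0.3 cells per well across several plates, and cryopreserve the positives alongside unmodified host.

To recover particles, infect a revived clone with CroV at a multiplicity of 0.01–0.1, and filter twice after at least 90% mortality. The low yield usually requires one passage in unmodified host, at multiplicities of 0.1 for CroV and at most 0.01 for virophage. Larger virophage doses inhibit the helper.

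Evidence for freezing damage is thin. Check it by comparing multiplication from thawed and refrigerated filtrate.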